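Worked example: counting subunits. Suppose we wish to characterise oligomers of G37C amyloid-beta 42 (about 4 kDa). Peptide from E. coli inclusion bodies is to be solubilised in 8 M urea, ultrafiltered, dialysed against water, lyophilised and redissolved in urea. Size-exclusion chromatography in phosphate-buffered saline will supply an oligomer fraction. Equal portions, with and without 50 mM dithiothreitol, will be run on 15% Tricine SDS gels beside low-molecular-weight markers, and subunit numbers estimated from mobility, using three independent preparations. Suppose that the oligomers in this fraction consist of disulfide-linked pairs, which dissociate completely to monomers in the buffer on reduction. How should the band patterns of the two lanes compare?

SDS disrupts most noncovalent contacts but leaves disulfides intact. The unreduced portion should therefore give dimers at roughly 8–9 kDa, and the reduced portion monomers at roughly 4–5 kDa.

However, does the gel merely separate what we load? Amyloid-beta 42 has a very hydrophobic C-terminus, and SDS itself promotes its assembly, so even monomeric peptide commonly gives apparent trimers and tetramers. Dithiothreitol cannot prevent this noncovalent association, and three preparations would simply reproduce it. The G37C substitution and the amount loaded may alter its extent, so the intensities cannot be predicted.

Such bands would wrongly suggest that some oligomers resist reduction. To count subunits, we should measure mass without SDS, for example by size-exclusion chromatography with multi-angle light scattering, with and without reductant, and run known monomer on the gel for comparison.

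Expect a shift from dimer, possibly with higher multiples, to mainly monomer on reduction. The reduced lane may well also show bands at roughly 13–18 kDa, formed in SDS even though the sample was entirely monomeric in buffer.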